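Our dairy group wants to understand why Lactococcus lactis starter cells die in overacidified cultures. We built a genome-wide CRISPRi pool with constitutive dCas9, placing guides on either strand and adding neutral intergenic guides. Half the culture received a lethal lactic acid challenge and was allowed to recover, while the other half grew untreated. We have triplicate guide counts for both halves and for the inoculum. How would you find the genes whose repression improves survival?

Guides in a library like yours come in two strengths. Those pairing with the coding strand repress strongly, and those pairing with the template strand repress mildly. Most genes barely register the mild kind, but ribosomal genes do. With dCas9 always on, their strong guides will largely have vanished before you added acid, so a conventional analysis of strong guides would miss them. Their template-strand guides give you partial loss-of-function alleles to study instead.

First, annotate each guide's strand and never average across the two classes. Use the neutral intergenic guides as your null, keeping template-strand guides out of it.

Next, turn counts into frequencies. Calculate log2(untreated/inoculum) for growth fitness and log2(acid/untreated) for the acid response. Find the untreated count below which replicates disagree, and make that your cutoff.

Where at least two coding-strand guides pass, score the gene with them. Where an essential gene has lost its strong guides, score its template-strand guides and flag the result accordingly. No change there may only mean too little repression.

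For each gene, compute Z = (mean guide response − null mean)/null standard deviation. Compare its guides with the null by a Mann-Whitney test, and adjust for multiple testing.

Then plot the template-strand guides by function, since their overall distribution will look neutral. I would predict that ribosomal genes rise together, because reduced translation tends to protect against killing. Cell wall and DNA replication genes may well fall. That prediction rests on antibiotic work in one other species, so you need to measure it for acid.

Finally, check that enriched guides carry a modest growth cost, as real knockdown should. Extra doublings in the untreated half can make slow growers appear protected, so count colonies before and after acid. Use inducible knockdowns set to about 50–90% of control fitness without acid, favoring genes at the ends of operons.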